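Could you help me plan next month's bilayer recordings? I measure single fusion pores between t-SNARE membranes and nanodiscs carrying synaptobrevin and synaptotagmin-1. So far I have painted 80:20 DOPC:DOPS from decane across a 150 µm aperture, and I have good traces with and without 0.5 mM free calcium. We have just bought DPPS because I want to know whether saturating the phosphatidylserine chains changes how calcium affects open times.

Most people would put DPPS into their usual painting solution, but it dissolves too poorly in decane. Expect failed or DPPS-poor membranes, and do not rely on warming or chloroform premixing. Retreating to DOPS removes the chain packing you want to test, so deliver the lipids from water.

1. Suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL pure water.
2. Mix 5 µL with 1 µL t-SNARE liposomes (about 400 µM lipid, 400 nM protein).
3. Vacuum-dry this over the aperture for 60 minutes, with the cup horizontal.
4. Mount immediately and fill the cup with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press on its top until buffer clears the plug, then fill cis with 25 mM HEPES, 100 mM KCl.
6. Reseal with a brush dipped in plain decane and exchange the cis buffer.

Confirm thinning by capacitance and a quiet baseline before adding nanodiscs. Repeat your DOPS recordings this way too. Final composition has not been measured directly, so check function: calcium should stabilize synaptotagmin-1 pores in DOPS only, while synaptotagmin-7 should still respond in DPPS.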